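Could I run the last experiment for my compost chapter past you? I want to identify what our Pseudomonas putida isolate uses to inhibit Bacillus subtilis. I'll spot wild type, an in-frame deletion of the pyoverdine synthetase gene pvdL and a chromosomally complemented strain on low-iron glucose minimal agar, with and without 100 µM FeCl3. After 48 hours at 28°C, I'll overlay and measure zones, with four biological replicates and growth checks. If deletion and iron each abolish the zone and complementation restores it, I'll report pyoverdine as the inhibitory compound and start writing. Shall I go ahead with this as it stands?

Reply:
Your design has to separate pyoverdine from anything else that disappears along with it. Poor growth is one candidate, since a pvdL mutant can struggle on low iron and a smaller colony makes less of everything. Your growth checks should expose that, while the in-frame deletion and complementation deal with polarity and stray mutations.

Acid deserves a thought because P. putida oxidises glucose to gluconic acid, and Bacillus dislikes low pH. However, the mutant keeps that pathway and is at least as iron-starved as the wild type, so a well-grown mutant with no zone would argue against it. You might also wonder whether pyoverdine merely supplies the iron needed to make another antibiotic. In that case, added FeCl3 should support inhibition, whereas your predicted result has it removing the zone.

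What remains is the step from a required gene to a named compound. Knockout and rescue identify an inhibitor most cleanly when the pathway's product has only one job. In some fluorescent pseudomonads, pyoverdine also signals through its receptor to increase production of other secreted factors, and iron represses that whole system. Such a factor would vanish in the deletion, return on complementation and vanish with iron, matching every plate you propose. I can't tell whether your compost isolate is wired that way, and none of your treatments presents Bacillus with pyoverdine apart from the producer's other secretions. Straightforward iron sequestration is much the likelier explanation, but the compound's identity is the very claim your chapter will make.

So run it with one addition. Purify the fluorescent pyoverdine fraction from wild-type supernatant and spot it on the same agar at roughly the concentration found around colonies, beside an iron-saturated portion and the matching fraction from the mutant. If only the iron-free pyoverdine inhibits, as I expect it will, name it as the inhibitor acting by iron deprivation. You can draft the rest of the chapter while that runs.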